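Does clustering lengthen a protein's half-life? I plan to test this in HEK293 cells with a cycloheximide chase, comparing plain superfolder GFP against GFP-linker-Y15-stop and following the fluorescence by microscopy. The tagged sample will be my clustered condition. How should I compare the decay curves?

Fix the clustered condition first. Superfolder GFP ending in Y15 assembles weakly, so matching curves would say little about clustering. Rebuild it as start, full-length Y15, glycine linker, GFP, HA, stop, and give the control HA too.

Because clusters can look diffuse, measure anisotropy alongside your images: r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), using background-subtracted parallel and perpendicular intensities and detector correction G. Expect roughly half the control value. Once you see that drop, run the chase and compare fitted half-lives.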